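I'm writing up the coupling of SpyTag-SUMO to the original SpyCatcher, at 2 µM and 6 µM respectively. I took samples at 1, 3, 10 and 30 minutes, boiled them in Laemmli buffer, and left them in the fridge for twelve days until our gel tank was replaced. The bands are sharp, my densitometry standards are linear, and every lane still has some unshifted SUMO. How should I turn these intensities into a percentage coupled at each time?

A conjugate band records all the coupling that happened before electrophoresis, including any after sampling. SpyCatcher can apparently keep reacting after boiling in SDS, possibly by refolding, and your tubes held both partners for twelve days. Sharp bands and linear standards cannot tell you when the bonds formed.

Treat your present values as upper bounds and repeat the time course. Start the 30-minute reaction first and stagger the others so that all finish together, with a gel waiting. Add SDS buffer, heat at 95 °C for five minutes, and run immediately. Calculate the percentage as 100 × (1 − U/U0), using the unshifted SUMO intensity, U, and an equally loaded unreacted reference, U0.

Twofold inflation seems possible, but the evidence is thin, so don't simply halve the old numbers. Reboiling won't rescue them either, as the bond is irreversible. To check your fridge routine, compare fresh and twelve-day aliquots of one incomplete reaction. Also boil the partners separately, mix them, and run that fresh and stored. Any conjugate there formed after denaturation.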